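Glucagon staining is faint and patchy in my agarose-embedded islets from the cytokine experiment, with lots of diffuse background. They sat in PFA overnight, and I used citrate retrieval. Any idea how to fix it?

I'd suspect the staining conditions first, since glucagon usually tolerates overnight PFA. Stain an untreated islet section, a mouse or matching-species pancreas section and a no-primary control together, then work through these:

1. If the pancreas also looks poor, titrate a fresh antibody aliquot around the recommended dilution, overnight at 4°C. Block for an hour in 5% serum from the secondary's host, wash three times for 10 minutes, and never let sections dry.
2. If only the embedded islets look poor, adjust retrieval. Compare none, citrate and Tris-EDTA pH 9 for 15 to 20 minutes at 95°C. Heat can loosen agarose sections, so use charged slides and avoid boiling. For paraffin, use fresh xylene, as residual wax causes patchiness. For thick sections, use 0.3% Triton and 48 hours in primary.
3. If the no-primary control glows, suspect autofluorescence or the secondary. Switch to a cross-adsorbed far-red secondary and quench with 100 mM glycine for 15 minutes.
4. If only cytokine-treated islets look poor, the damage may be real, as cytokines can kill non-beta cells too, and dying cells lose hormone and bind antibodies nonspecifically. Check for fragmented nuclei with DAPI and compare at identical exposures.

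For the next batch, fix in 4% PFA for 30 to 60 minutes and wash before embedding. If sections remain troublesome, whole-mount staining avoids both agarose and retrieval.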